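The β-galactosidase stain is meant to identify senescent cells, which have stopped dividing, through an enzyme in their lysosomes. A day of the lysosome inhibitor bafilomycin can nearly erase staining a week later, probably by disrupting that enzyme. The cells otherwise still look senescent, yet the stain says they are gone.

Any readout that borrows a cell's machinery can shift because the treatment has reached that machinery.

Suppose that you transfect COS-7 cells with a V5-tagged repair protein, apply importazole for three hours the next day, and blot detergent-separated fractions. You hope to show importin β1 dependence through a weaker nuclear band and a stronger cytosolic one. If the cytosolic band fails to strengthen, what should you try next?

This signal also has to be built by treated cells, so it can fade for reasons unrelated to the question.

| Part | Senescence stain | Import assay |
|---|---|---|
| Treatment | Bafilomycin | Importazole |
| Hidden requirement | Working lysosomal enzyme | Steady supply of tagged protein |
| Missing signal | Stain | Cytosolic gain |
| Tempting conclusion | Senescent cells are cleared | Import was never blocked |

A falling supply could conceal cytosolic accumulation, and raising the dose might worsen it. Unlike the erased stain, however, weakened bands can still be compared.

Importazole can reduce transiently expressed protein in HeLa within three hours, for reasons not established. Findings elsewhere are mixed, so test COS-7 directly. Repeat with a non-nuclear V5 protein on the same promoter, and blot whole lysates of both constructs with and without drug, because one may not mirror the other. If totals plunge, check viability and reduce the dose or time. Accept import dependence only when nuclear loss reproducibly exceeds the general decline.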